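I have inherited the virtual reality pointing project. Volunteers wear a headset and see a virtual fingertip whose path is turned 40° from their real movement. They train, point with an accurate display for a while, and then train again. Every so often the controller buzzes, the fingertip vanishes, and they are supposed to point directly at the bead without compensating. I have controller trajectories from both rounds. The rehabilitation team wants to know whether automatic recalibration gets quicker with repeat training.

These trajectories arise from two things added together: a deliberate choice of where to point and an involuntary shift. The buzz is meant to turn off the first, but someone who has just been compensating may not always manage that. If a fraction λ survives, the between-round change on buzz trials is roughly the implicit change plus λ times the change in aim.

That last term peaks early in round two, when people remember the trick. A tenth of an extra 30° would give me 3° of apparent improvement, enough to hide a decline. Using the same buzz schedule cannot cancel it. I cannot read λ from these files, and the evidence for leakage is indirect, so I should compare our task with a version that needs no switching.

I will fix the virtual fingertip's path 15° off the bead, explain that hand direction cannot affect it, and ask people to ignore it and point straight. Each round gets 80–100 cycles of four beads. If the team insists on controllable feedback, I will record intended aim before every movement in both rounds and subtract it from hand angle.

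Both rounds end with ten cycles of direct pointing without the fingertip, after identical pauses. Headset adjustments must wait, since roughly a quarter of adaptation fades in a minute.

Between rounds, I will reverse the fixed offset until median hand angle holds within 5° of the bead for six cycles, then give at least thirty accurate cycles. The controllable version needs at least as many accurate cycles as training cycles. One-minute rests will expose any rebound.

Accurate feedback itself dampens later adaptation, so I also need first-time learners with equal accurate practice. Otherwise I might blame a decline on repetition.

I will commit to cycles 3–7 and the final ten, two-sided tests, and a cluster permutation test across the curves. With the fixed path, reaction times should stay flat, aftereffects should approach late learning, and volunteers should deny compensating. That version will tell me about recalibration only.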